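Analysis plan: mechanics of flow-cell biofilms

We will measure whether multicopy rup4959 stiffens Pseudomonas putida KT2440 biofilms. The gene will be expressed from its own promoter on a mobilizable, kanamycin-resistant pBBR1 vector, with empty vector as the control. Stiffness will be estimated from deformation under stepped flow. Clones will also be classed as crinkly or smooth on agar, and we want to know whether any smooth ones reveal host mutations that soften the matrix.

Stiffness values will be interpreted only for clones with a verified plasmid. Kanamycin resistance is insufficient, because it shows that the marker works and says nothing about the cyclase.

Strains will be made by triparental mating with a pRK600 helper and selected on nitrofurantoin (100 µg/mL) plus kanamycin (25 µg/mL). Some pBBR1 rup4959 plasmids have reportedly been recovered rearranged from electroporated KT2440, but not from exconjugants. This makes mating a reasonable choice without demonstrating its superiority, and we will sequence the plasmid from each inoculum.

Smooth clones will undergo a further test before being called host mutants. We will passage them without kanamycin, identify sensitive colonies, and verify plasmid loss by extraction. The sequenced construct will then be mated back in. At least 50 exconjugants per clone will be streaked on selective LB agar and classified after 48 hours at 30°C. If both textures appear, as happens with a few mutants, each will be recorded and analysed separately.

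Clones with altered plasmids will be rebuilt. Those that remain smooth with an intact replacement will form a separate group in the stiffness analysis and go forward to mapping and complementation.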